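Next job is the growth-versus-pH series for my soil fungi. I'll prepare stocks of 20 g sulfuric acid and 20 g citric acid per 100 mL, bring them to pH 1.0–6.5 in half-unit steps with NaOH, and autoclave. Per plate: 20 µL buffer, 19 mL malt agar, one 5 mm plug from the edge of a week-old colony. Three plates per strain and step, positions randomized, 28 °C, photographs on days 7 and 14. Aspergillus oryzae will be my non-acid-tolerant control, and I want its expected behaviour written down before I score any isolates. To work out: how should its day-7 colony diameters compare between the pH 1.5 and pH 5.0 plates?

I first need to know how much acid reaches a plate. The stock concentrations are about 2 M sulfuric acid and 1 M citric acid. Adding 20 µL to 19 mL dilutes them about 950-fold, leaving roughly 2 mM sulfate and 1 mM citrate.

Agar at pH 1.5 needs about 32 mM free hydrogen ions, before allowing for the medium's buffering. Bringing the stock to pH 1.5 has already neutralized at least half the sulfuric acid's protons, so the remaining bisulfate and citric acid can supply only about 2 to 3 mM. Even in water, that gives a pH near 3. Malt's phosphates and amino acids will absorb some, so I roughly estimate pH 3.5 to 4.5 for the nominal 1.5 plates, while the 5.0 plates should sit near 5.

Fungal metabolism could shift things further. Each plate holds only about 20 µmol of citrate against hundreds of milligrams of sugar, so converting even 1% of that sugar to acid would rival the buffer. Still, most of the intended pH range is lost before inoculation.

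I therefore expect A. oryzae to grow well on both, with similar day-7 diameters of several centimetres, perhaps slightly smaller on the plates labelled 1.5. At a true pH of 1.5 I would expect little or no growth, so this recipe would make ordinary isolates look acid tolerant. Before scoring any, I would use much more buffer, on the order of 1 mL per plate, and titrate the final medium to its target. I would acidify after autoclaving and cooling to about 50 °C, since hot acid hydrolyses agar, then confirm setting and measure surface pH on spare plates.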